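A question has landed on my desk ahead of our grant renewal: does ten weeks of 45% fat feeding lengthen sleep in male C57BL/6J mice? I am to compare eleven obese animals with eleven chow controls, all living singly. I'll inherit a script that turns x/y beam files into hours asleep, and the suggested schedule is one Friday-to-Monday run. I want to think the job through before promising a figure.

Beam files contain movement, and lower movement does not translate reliably into scored sleep in these animals. Obese C57BL/6J males on this diet sleep around one to two hours longer per day by EEG, yet a script counting 40-second pauses fails to recover the gain. Setting it to 20, 30 or 50 seconds does no better. If I put its null result in the renewal as unchanged sleep, I would be claiming something the data cannot support.

So my schedule has to make room for electrodes and recovery. I need EEG/EMG from obese and control mice kept under identical conditions, with daily sleep scored for each animal. Those signals will show whether a motionless mouse is actually asleep.

The weekend run remains worthwhile for locomotion. Once the mice have had a week alone, I'll collect 72 hours in 10-second bins and plot two-hour, light-phase, dark-phase and daily counts, expecting a dark-phase drop with obesity.

I'll promise an activity figure after that weekend and a sleep figure after the EEG recordings.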